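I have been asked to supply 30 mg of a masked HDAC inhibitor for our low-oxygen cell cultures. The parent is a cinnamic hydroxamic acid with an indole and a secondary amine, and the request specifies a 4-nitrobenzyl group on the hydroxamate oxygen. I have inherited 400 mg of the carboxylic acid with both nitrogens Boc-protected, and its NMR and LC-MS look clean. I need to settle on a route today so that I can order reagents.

My first thought is to couple the acid to the O-substituted hydroxylamine, since that fixes the mask on oxygen. Will the reagent survive? It would be a poor bet with a 1-methyl-2-nitroimidazol-5-ylmethyl mask, whose hydroxylamine is unstable. For that target I would make the protected hydroxamic acid and alkylate it with the chloride, using sodium hydride in cold DMF.

But this request is for 4-nitrobenzyl. That hydroxylamine couples well and is sold as its hydrochloride, so I will use the ordinary coupling.

1. I will pilot on 50 mg of acid in dry THF. My starting amounts will be 1.1 equivalents of PyBOP and 3 equivalents of triethylamine, which allows for neutralizing the salt.

2. After a few minutes I will add 1.2 equivalents of O-(4-nitrobenzyl)hydroxylamine hydrochloride and stir at room temperature until the acid is consumed, overnight if necessary. By LC-MS, the product should be 150 Da heavier than the carboxylic acid.

3. I will dilute with ethyl acetate, wash with dilute citric acid, bicarbonate and brine, then dry, concentrate and run a column. A yield of about 60–90% is reasonable. If the pilot behaves, I will bring through more acid.

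4. I will remove the Boc groups with trifluoroacetic acid and triisopropylsilane in dichloromethane, checking after about an hour at room temperature, and purify by reversed-phase HPLC.

5. I will confirm the mass, find the oxygen-bound methylene in the carbon spectrum, and check that ferric chloride gives no hydroxamate color.

6. Before handing over the sample, I will compare its HPLC trace with the parent's. Even a little free inhibitor would act in the oxygenated cultures and make the compound look less selective.

Today's order is therefore the hydroxylamine salt and a fresh bottle of PyBOP.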